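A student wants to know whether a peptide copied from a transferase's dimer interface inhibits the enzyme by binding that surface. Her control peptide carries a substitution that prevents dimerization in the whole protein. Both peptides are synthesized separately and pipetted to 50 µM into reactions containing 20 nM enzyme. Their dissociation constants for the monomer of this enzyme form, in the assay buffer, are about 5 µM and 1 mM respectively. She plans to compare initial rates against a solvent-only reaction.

The choice of control follows from site occupancy. For a ligand at concentration C with dissociation constant K, the ratio of occupied to empty sites is C/K. The two fractions sum to one, so the empty fraction is 1/(1 + C/K). A control is nearly inert when C lies far below its K.

Point mutants can fail this test when the motif is fused to the enzyme. A tether can raise C to around 10 mM, filling about 90% of sites even when K is 1 mM. A more strongly associating form may hold such a tail tighter still, which makes a scramble the safer control for fusions.

These peptides are free in solution and in large excess, so C is simply 50 µM. The native peptide leaves 1/(1 + 50/5), or about 9%, of monomer sites empty. The mutant leaves 1/(1 + 50/1000), or about 95%. Competition from partner subunits can only lower peptide occupancy.

She should proceed with her point-mutant control, matching enzyme and solvent across reactions. Inhibition by the native peptide, with the mutant near the solvent-only rate, supports specific binding.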